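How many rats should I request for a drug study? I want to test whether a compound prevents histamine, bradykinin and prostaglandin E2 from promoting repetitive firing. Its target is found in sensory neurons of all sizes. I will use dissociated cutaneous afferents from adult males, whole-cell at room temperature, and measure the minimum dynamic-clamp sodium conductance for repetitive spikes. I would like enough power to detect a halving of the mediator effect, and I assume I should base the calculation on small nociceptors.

Settle the cell size first, because it sets the effect you are trying to halve. In small neurons, the cocktail lowers this threshold by a third or less. That is easily missed even before a drug removes part of it. In medium–large neurons, the fall is roughly half to two-thirds. Since your target occurs in both, build the study on the larger cells.

Get your variance estimate from preliminary recordings made as follows.

1. Choose neurons above 30 µm that fire transiently at baseline. Keep any small cells in a separate analysis.
2. Use steady current to bring the membrane to −65 mV. Find rheobase, the least current that evokes a spike, to within 50 pA with 0.5 s steps.
3. Increase a virtual NaV1.3-like conductance until a 2 s step at rheobase produces more than three spikes. Divide by capacitance to obtain g*.
4. Apply the three mediators at 10 µM each. Restore −65 mV, find rheobase again and remeasure g* in the same cell.
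5. Calculate baseline g* minus exposed g*. If the cell fires repetitively with nothing added, enter zero for exposed g*. A fold reduction would be undefined there, and dropping the cell would discard a strong response.

Let d be half the mean difference and s the standard deviation of the differences. For 80% power at a two-sided 5% level, you need approximately 16s²/d² usable cells in each of the drug and vehicle groups, assuming similar spread and independent cells. Increase that if cells from the same rat resemble one another.

About 40% of the selected neurons will not fire repetitively at any tolerated conductance, so divide the total by 0.6. Convert this to animals using your usual recordings per rat, and write the request for putative A-fibre neurons above 30 µm.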